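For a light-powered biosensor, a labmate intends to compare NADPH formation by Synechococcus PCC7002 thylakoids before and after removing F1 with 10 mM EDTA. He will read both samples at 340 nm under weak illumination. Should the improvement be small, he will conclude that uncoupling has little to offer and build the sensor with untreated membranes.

A small improvement would not justify that conclusion. In Synechocystis at 50 µmol photons m⁻² s⁻¹, stripping gains merely a third and leaves membranes starved of phycobilisomes. Replenishing these antennae approximately doubles their output. His strain may respond differently, but he should begin there. Give both samples phycobilisomes at 18 µg phycocyanin plus 9 µg allophycocyanin per 5 µg chlorophyll, incubate for 20 minutes at room temperature away from light, and pellet. He should then measure the gain under the sensor's own illumination and build with the faster preparation.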